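Choosing a medium for recovering fragile yeast mutants

Budding yeast spores lacking the cytokinesis gene HOF1 can all die on rich medium (YPD) at 25 °C, even though most grow on synthetic glucose medium at the same temperature. The usual approach to a temperature-sensitive mutant, dissecting onto YPD and incubating at 25 °C, can therefore lose every mutant spore and make a viable deletion look lethal.

This happens in the W303 background, and why synthetic medium helps is unknown. The strain's truncated Bud4, a septin-associated protein, may add to the severity, although the growth advantage on synthetic medium appears to persist with full-length Bud4.

In this background, dissect hof1Δ tetrads directly onto synthetic medium with 2% glucose and the supplements the strain needs, and incubate at 25 °C. Expect most mutant spores to grow, forming smaller colonies than their wild-type sisters. Temperature still matters, because the spores fail at 30 °C and above even on synthetic medium. Cooling YPD plates below 25 °C saves only some of them.

Keep the recovered segregants on synthetic medium at 25 °C as well. They grow substantially better there, and extremely slowly on YPD.

The general principle is that rich medium is not always the gentlest condition, and death on one medium shows only that a mutant dies under those conditions. An advantage for synthetic medium shouldn't be assumed for other genes or strain backgrounds, however. For hof1Δ in another background, or for a similar fragile cytokinesis mutant, use both media for the first dissection. The extra plate costs much less than wrongly declaring a gene essential.

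From one sporulation, dissect about ten tetrads each onto YPD and supplemented synthetic medium. Incubate at 25 °C for up to a week, genotype the survivors, and compare the number and size of mutant colonies with those of their wild-type sisters.

YPD remains the right choice when a cross already gives the expected share of uniformly growing mutant colonies.

If synthetic medium gives better recovery, use it both to recover and to maintain the mutant. If YPD is as good or better, stay with YPD. If both fail, try a lower temperature first, and then a covering plasmid or a conditional allele.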